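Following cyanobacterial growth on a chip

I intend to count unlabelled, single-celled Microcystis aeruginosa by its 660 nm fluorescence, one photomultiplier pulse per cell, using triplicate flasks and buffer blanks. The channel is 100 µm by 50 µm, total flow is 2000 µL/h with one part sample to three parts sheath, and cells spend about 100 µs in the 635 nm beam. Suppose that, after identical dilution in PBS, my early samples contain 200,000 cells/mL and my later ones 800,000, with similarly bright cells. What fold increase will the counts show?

With one pulse per cell and the same flow and dilution, four times the concentration should give four times the counts.

That would fail if cells often shared the beam, because merged pulses would cost the denser sample more and compress the ratio. How often this happens depends on the arrival rate and transit time. The sample makes up a quarter of the flow, so it runs at 500 µL/h, or about 0.14 µL/s. This delivers about 28 cells per second early on and 111 later.

Even in the denser sample, cells therefore arrive 9 ms apart on average, while each crosses the beam in 0.1 ms. For single cells arriving randomly, the fraction lost is approximately the rate multiplied by the transit time, which is 0.3% early and 1.1% later. The ratio falls from 4.00 to about 3.97, a shift smaller than ordinary variation between flasks.

Overlap is too rare to matter here, and the counts will show essentially a fourfold increase, from about 28 to 110 pulses per second.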